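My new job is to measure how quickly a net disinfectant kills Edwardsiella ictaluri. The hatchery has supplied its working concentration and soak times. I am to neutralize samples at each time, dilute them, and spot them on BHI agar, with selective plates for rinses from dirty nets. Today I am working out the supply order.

I should put bovine liver catalase, at 100 U/mL, into all the counting agar, adding it filter-sterilized once the autoclaved medium reaches 45–50 °C. Without it, this organism can produce patches while isolated cells fail, and I might credit the disinfectant for their absence. Catalase brings back separate colonies. I will check the supplemented selective plates against nonselective catalase agar, as plain BHI may miss survivors too. The effect is known from just one strain, so I will try untreated cells on both plain and supplemented agar first.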